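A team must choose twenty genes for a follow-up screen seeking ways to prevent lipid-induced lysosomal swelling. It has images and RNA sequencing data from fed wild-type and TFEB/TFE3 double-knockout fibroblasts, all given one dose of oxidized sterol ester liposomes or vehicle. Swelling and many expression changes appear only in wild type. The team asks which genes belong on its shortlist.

Question 1. Measure lipid uptake before ranking anything. Why does this come first?

These knockouts, even fed, can accumulate less dextran and no measurable added cholesterol. Their genes may stay quiet because the lipid never arrived.

Question 2. How should candidates be chosen?

Titrate each line to equal load, calculated as treated minus vehicle cholesterol per milligram of protein after washing. Repeat the profiling and prioritize responses that still differ. Without matching loads, rankings remain provisional.

Question 3. Could the existing data suffice?

Yes, they could if measured loads agree. Uptake findings are mixed across labs, so check yours.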